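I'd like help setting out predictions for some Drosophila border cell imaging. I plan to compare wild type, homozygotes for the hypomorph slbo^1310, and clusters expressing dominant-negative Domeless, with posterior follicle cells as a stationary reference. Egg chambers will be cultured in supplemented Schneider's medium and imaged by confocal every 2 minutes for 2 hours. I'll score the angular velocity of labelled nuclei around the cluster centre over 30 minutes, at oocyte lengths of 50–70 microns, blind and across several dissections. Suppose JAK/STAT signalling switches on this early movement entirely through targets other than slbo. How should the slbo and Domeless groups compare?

My first thought is that slbo^1310 leaves some Slbo protein, which might sustain movement and hide a requirement for the gene. Normal-looking controls would not reveal that. But under the stated supposition, JAK/STAT starts the movement through other targets, so I expect movement whether the remaining Slbo is plentiful or absent. The allele is also strong enough to impair later migration severely. Residual protein limits how firmly I could argue backwards from normal rotation to complete independence, but it does not change this prediction.

Next I wonder whether the dominant-negative receptor could act too late or too weakly, leaving clusters moving despite a real need for signalling. That would require much of the pathway's activity to persist through the scoring window. With a driver active as the border cells are specified, I expect substantial inhibition, although partial inhibition could leave some motion. Reduced signalling can also recruit fewer border cells, so I would record cell number and use the polar cells to locate the centre. Scoring by oocyte length helps, since it stages the chambers independently of the migration these genotypes disrupt.

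I therefore predict that slbo^1310 clusters will show angular velocities close to wild type at oocyte lengths of 50–70 microns, even though they later migrate poorly. Dominant-negative Domeless clusters should move markedly less than either, approaching the background set by the posterior follicle cells if inhibition is strong. That pattern would support early movement that needs JAK/STAT signalling but does not need normal Slbo levels.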